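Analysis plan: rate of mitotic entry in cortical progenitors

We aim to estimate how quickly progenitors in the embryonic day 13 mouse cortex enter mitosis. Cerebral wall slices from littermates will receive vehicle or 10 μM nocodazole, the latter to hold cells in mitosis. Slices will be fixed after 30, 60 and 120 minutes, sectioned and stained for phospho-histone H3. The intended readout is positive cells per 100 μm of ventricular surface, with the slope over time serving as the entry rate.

Each data point arises from dividing a cell count by a length of apical surface, and nocodazole can alter both. At this dose and stage, it lengthens the apical surface of cerebral wall slices about 1.2–1.3-fold, which by itself lowers mitotic density about 20%. A slope fitted to raw densities could therefore understate accumulation, with no sign of the problem inside a standard counting frame.

**Length measurement.** Because laboratories obtain different results, we will determine expansion in the sections used for scoring. The apical contour will be traced between the same anatomical landmarks in matched sections from treated and vehicle littermates. The expansion factor will be treated length divided by vehicle length. Its size is not established across exposure times, so every fixation time will have its own vehicle group and its own factor.

**Adjustment.** Wherever the surface is longer, we will apply this workable correction before fitting a slope:

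Adjusted treated density = raw treated density × expansion factor for that time point.

Vehicle values will enter the analysis unchanged.

**Remaining differences.** The adjustment addresses only the axis lying in the section. Tissue that spreads at right angles to it also contributes fewer cells to a section of set thickness. If an adjusted value sits slightly below vehicle, the true number of mitoses could still be equal or higher, and we will not classify that result alone as impaired nuclear migration.

**Interpretation.** Nuclei depend on microtubules to reach the apical surface, where they divide. Reduced arrivals and mitotic arrest could thus offset each other in a fixed sample, even once length is accounted for. The slope will accordingly be described as an estimate of net apical accumulation under nocodazole, without equating it to the entry rate of untreated tissue.

**Reporting.** Lengths and raw densities will be tabulated for every time point, and the slope of the adjusted densities will be the primary outcome.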